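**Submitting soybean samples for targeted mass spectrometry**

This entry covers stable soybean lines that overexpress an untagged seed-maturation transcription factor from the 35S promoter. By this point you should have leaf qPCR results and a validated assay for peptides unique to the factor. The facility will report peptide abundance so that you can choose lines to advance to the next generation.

1. **Harvest where the endogenous gene peaks.** Consult expression data, which will probably indicate filling seeds. This choice matters most, because leaves can transcribe a factor abundantly yet degrade it below detection.
2. **Submit a pilot of seeds and leaves with wild-type counterparts.** The native protein yields identical peptides, so you need its baseline. Support for this sampling rule is narrow, and the pilot tests it for your protein.
3. **Investigate missing peptides in living cells.** Hold the line's leaf protoplasts in 50 µM MG132 or DMSO, and extract at zero, two and four hours. Peptides detected only after MG132 suggest that proteasomes were removing the factor. Adding inhibitor during grinding cannot bring back what has already gone.
4. **Compare all lines in the validated tissue at matched maturity.** Otherwise developmental differences can masquerade as differences between lines. Never reject a line solely for an empty leaf trace.
5. **Assess function separately.** Use mutant complementation where possible, since peptide abundance alone does not establish activity.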